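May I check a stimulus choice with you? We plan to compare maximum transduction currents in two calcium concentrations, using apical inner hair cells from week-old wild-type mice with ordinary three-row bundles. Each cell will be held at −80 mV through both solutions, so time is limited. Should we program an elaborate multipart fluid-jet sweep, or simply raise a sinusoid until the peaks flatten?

Whenever you find a limit by increasing force, ask whether the specimen could give way before all of it responds. For that to happen, some parts must remain underdriven right up to the damaging level. Bundles with extra or crowded rows run this risk, probably because the jet moves some rows poorly, and their plateaus can be misleadingly low.

Yours, however, are normally built wild-type bundles. In a well-placed jet they normally saturate at drives that leave them intact, so their plateau is the quantity you want.

Take the simple sinusoid. Increase it gradually, at around 50 Hz, until the peaks flatten and the current stops growing, and measure the mean peak-to-peak response. Then change the solution and do the same again.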